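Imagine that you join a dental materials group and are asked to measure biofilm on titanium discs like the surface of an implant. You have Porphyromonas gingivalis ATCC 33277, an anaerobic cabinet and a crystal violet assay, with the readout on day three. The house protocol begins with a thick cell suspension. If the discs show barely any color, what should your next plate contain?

Put replicate discs seeded at an A600 of 0.01 beside discs at the house density, all from one culture. Feed and rinse them alike, stain on day three, and subtract a medium-only disc. Why go downward? On Thermanox plastic, this strain growing alone stains clearly from 0.01, while a heavier start can weaken or prevent the film. Adding cells could therefore take you the wrong way. Whether titanium behaves similarly isn't established, which is why you compare. If the thick suspension leaves clearly less stain, try 0.01 as your first fix.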